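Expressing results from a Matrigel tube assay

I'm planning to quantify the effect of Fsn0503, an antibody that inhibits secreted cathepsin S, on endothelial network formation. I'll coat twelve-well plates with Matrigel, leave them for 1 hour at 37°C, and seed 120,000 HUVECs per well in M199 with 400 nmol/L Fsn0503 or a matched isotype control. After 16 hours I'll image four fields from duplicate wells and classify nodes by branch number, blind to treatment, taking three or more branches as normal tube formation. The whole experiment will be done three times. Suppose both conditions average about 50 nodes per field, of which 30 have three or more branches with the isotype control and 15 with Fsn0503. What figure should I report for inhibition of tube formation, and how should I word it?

I get 30 of 50 nodes, or 60%, meeting the criterion with the isotype control, and 15 of 50, or 30%, with Fsn0503. If that halving turned out to be misleading despite a healthy-looking control, where would I look?

My first thought is the denominator. A percentage of well-branched nodes can fall simply because a treatment creates extra poorly branched ones, and it can hide a collapse in the total. Here, though, both conditions have about 50 nodes per field, so the absolute count and the proportion give the same answer. That concern falls away.

Next I think about the cutoff. A node dropping from three branches to two counts as a complete failure, so halving the qualifying nodes need not mean halving the total tube length. However, the criterion was chosen in advance, is applied blind and marks the real distinction between a branch point and an unbranched cord. It affects how I describe the endpoint without undermining the number.

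Finally, the isotype control cannot reveal something present only in the Fsn0503 stock, such as a preservative. At 400 nmol/L, roughly 60 μg/ml, carryover is conceivable. But toxicity sufficient to halve branching would probably also leave rounded cells and disrupted cell clusters, and nothing described suggests that. With comparably formulated antibodies, I consider it unlikely.

I would report 50% inhibition, calculated as (30 − 15)/30. My wording would be, "Fsn0503 (400 nmol/L) inhibited normal tube formation, defined as nodes with three or more branches, by 50% relative to isotype control at 16 hours (15 versus 30 nodes per field; 30% versus 60% of all nodes), with no change in total node number." I would add the variation across the three experiments. The absolute fall is 30 percentage points, which should not be called 30% inhibition.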